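A virologist would assume that non-replicating HIV particles, once opened with the peptide melittin, need the shell stabiliser IP6 to make DNA. At low melittin doses they manage without it, possibly because leftover membrane supports the core.

Similarly, impaired mice can hang from a cage lid as long as healthy ones, probably by hooking their paws and tails around the bars. In both assays, something else appears to sustain the outcome, so a real requirement is missed.

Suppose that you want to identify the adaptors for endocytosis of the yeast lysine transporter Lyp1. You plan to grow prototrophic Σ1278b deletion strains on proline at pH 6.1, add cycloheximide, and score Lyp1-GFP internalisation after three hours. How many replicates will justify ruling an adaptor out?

Deleting an adaptor resembles withholding IP6, and internalisation, like hanging time, reveals nothing about how it was achieved. If another route takes over, replication will only make a false negative more precise.

For the related transporter Can1, cycloheximide acts without Art1 or Bul1/2 on proline, for unknown reasons, yet requires Bul1/2 on ammonium. Lyp1 may differ, so pilot before choosing numbers.

1. Prepare proline and 10 mM ammonium sulfate media without lysine, arginine or histidine. Confirm surface Lyp1 in each.
2. Give wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant cells 50 µg/mL cycloheximide for three hours.
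3. If proline is obligatory, try ammonium as the stimulus, in recycling-defective ypt6Δ strains.
4. Set replication from the pilot's variability, and report requirements separately for each medium.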